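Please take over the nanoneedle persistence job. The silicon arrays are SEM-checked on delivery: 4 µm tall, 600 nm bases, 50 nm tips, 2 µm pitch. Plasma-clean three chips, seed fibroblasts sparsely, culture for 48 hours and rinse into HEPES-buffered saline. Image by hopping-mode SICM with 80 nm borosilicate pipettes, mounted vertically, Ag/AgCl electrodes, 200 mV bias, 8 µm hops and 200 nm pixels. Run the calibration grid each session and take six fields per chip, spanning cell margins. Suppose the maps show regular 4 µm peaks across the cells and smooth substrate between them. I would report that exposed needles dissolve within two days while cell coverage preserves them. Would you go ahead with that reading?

Smooth substrate in a map means the pipette detected no needles there, so I need to consider whether it would detect intact ones. The 8 µm hops comfortably clear 4 µm features, and the calibration grid checks the scanner's scale. A grid of broad steps, however, says little about sensing a sharp, nearly vertical spike.

Hopping SICM stops when a surface beneath the opening restricts the ion current. A 50 nm tip is smaller than the 80 nm opening, and with 200 nm pixels most approaches will miss it. The flanks lie only about four degrees from vertical, so they block little current. The widening glass wall could therefore strike a needle before the feedback responds, deflecting the pipette or snapping the silicon. I'd expect intact 600 nm bases to register across a few pixels, so undersampling alone is a weak explanation for complete smoothness, but breakage during scanning could leave very little.

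Over a cell, the membrane drapes each needle into a broader, supported tent that is much easier to sense. Peaks on cells and flat ground between them could thus arise even if every needle survived the culture period. Scanning across margins doesn't resolve this, because detectability changes exactly where coverage does.

Dissolution remains possible. Porous silicon can disappear in medium on this timescale, whereas solid silicon should last much longer, and I haven't been told which this is. Delivery SEM only establishes the starting condition. Damage from plasma cleaning seems less likely, since full-height peaks remain under the cells.

I wouldn't report that reading yet. I'd add one check: fix and critical-point dry the same chips, then examine cell-free areas by tilted SEM, both inside and outside the scanned fields. Standing needles in unscanned areas would point to a SICM artifact, while eroded remnants throughout would support dissolution. I'm fairly confident the maps alone risk confusing the two.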